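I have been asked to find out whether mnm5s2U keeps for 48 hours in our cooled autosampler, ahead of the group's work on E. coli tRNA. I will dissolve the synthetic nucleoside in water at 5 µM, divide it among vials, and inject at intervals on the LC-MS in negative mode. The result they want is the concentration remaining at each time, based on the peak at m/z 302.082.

The usual approach is to read the free nucleoside against a standard curve, and its flaw is that it overlooks any of the target that reaches the instrument in another form. That matters when E. coli tRNA is digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase. A few percent of the mnm5s2U then stays in a dinucleotide, and an unknown share appears as a product 154 Da heavier than the nucleoside. For such a digest I would follow all three forms and call the free amount a lower bound.

My vials, though, contain synthetic nucleoside in water. It was never part of RNA and will meet no enzymes, so there is no dinucleotide or digestion product to miss. The free compound is exactly what I am being asked about.

I will prepare fresh standards for each time point, fit peak area against concentration, and read the stored vials from that line. I will report those concentrations as ordinary measurements, along with each one's percentage of the starting value.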